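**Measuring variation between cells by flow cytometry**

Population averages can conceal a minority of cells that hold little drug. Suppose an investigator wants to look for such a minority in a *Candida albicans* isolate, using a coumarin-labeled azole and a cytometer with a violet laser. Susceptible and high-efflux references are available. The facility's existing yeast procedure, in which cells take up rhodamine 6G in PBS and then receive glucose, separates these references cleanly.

Cells prepared this way are starved. In PBS, even with glucose, the azole may leave both references near background, whichever instrument reads them. Grow a 1:50 dilution of overnight culture in YPAD for two hours at 30 °C, add 1 µM probe for two more, then wash. Gate dim cells only if the susceptible reference stains. Stagger additions to equalize exposure, because this active antifungal can eventually boost its own entry, probably through membrane damage. This advice rests on limited microscopy evidence, so verify the medium and timing on your cytometer.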